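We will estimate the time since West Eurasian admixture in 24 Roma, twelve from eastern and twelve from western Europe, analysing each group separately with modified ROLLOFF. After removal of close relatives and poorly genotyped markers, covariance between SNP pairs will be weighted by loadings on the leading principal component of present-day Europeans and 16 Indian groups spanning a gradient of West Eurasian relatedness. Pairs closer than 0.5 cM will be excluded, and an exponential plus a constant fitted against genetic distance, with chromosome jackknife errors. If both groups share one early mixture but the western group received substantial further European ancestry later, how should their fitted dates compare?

The weights come from present-day populations and so only approximate the allele frequency differences between the true ancestors. This would bias the dates if the errors in the weights changed systematically with distance between SNPs. However, the date comes from the rate of decay, which recombination sets, while imperfect weights mainly lower the amplitude and widen the errors. An axis running from Europeans through the Indian gradient should track the relevant ancestry well, both groups use the same weights, and excluding pairs under 0.5 cM removes most background linkage disequilibrium. The loadings are therefore adequate for this comparison.

We expect the western group to give the more recent date. Later European gene flow introduces long ancestry tracts, adding a slowly decaying component to the curve. A single exponential will return a value between the early and later events, weighted towards the later one as its contribution grows. The eastern date should lie nearer the shared early mixture. We will judge the difference against the jackknife errors and read a younger western date as a blend of the two episodes.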